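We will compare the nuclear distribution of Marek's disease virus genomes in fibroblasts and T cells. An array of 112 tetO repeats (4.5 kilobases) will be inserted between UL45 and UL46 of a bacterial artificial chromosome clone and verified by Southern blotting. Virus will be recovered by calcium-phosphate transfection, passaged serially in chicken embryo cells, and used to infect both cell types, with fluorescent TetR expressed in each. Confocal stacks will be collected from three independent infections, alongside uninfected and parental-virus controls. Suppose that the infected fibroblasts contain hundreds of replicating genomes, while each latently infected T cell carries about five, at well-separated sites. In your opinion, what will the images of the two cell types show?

The images depend on each genome retaining enough operators to gather TetR above the unbound background. Repeats can recombine during bacterial propagation and serial viral passage, and a Southern blot of the clone does not describe the final stock. However, 4.5 kilobases is a small intergenic addition to a genome of roughly 180 kilobases, giving little size advantage to deletions. The length also implies spacers between operators, which reduce recombination if their sequences vary. Even half the array could bind over a hundred fluorescent subunits. Most genomes would have to lose most repeats to erase the pattern, which is unlikely over limited passage. Blotting the final stock would confirm this.

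The label itself can do more than mark DNA, because tightly bound TetR can impede replication forks. Here, though, the stock is amplified before meeting TetR in the imaged cells, and hundreds of replicating genomes indicate that any impediment is tolerable. Calcium phosphate acts only during recovery and is diluted away by passage, while ordinary imaging surfaces have no evident route to rearranging nuclear DNA.

The medium deserves a thought because serum can contain tetracycline residues, which release TetR from its operators. Enough would flatten the signal in both cell types, but traces usually fall short of that, and tetracycline-free serum removes the concern.

The images should therefore show a clear contrast. Infected fibroblasts should contain one or a few large, bright replication compartments, with genomes too crowded to count, and perhaps smaller foci early in infection. Latently infected T cells should show about five small, separate, much fainter spots over diffuse nuclear fluorescence, with an occasional spot missed. These would be consistent with telomeric integration, although imaging alone would not prove it. Uninfected and parental-virus controls expressing TetR should show diffuse fluorescence without comparable foci.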